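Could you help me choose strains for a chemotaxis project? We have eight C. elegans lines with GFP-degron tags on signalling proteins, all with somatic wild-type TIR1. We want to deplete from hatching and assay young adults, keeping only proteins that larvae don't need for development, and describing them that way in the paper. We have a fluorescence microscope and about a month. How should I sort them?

Your lines will qualify by showing nothing. Whenever that is the entry test, a treatment that falls short passes candidates it should have rejected, and watching a label fade doesn't establish that the protein's work has stopped. You could end up calling a protein unnecessary for development, and reading a subtle developmental fault as a sensory one.

The choice of auxin matters here, for reasons nobody has established. IAA and K-NAA can disagree about the same target, to the point of arrest on one and none on the other. Neither is reliably stronger, and your microscope won't tell you which to trust.

Put each line, and the TIR1-only parent, on four kinds of plate: 4 mM IAA, matched ethanol, 4 mM K-NAA and plain medium. Follow at least 100 synchronized larvae per condition daily to day four, including their adult gonads. Look for GFP loss in several tissues after at least two hours. Keep only the lines that are depleted and develop normally on both auxins, and describe them as having "no requirement detected".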